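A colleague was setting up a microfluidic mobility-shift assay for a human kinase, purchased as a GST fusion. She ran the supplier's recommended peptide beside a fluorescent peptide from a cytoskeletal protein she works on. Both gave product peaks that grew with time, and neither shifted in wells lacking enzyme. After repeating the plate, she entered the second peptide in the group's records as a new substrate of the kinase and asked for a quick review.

The entry should credit only the fusion preparation for now. A GST-kinase can modify something the untagged enzyme does not while treating its usual substrate normally, so these controls would pass either way. Obtain a cleavable version, cut half, remove the GST and protease, and mock-treat the rest. Run both peptides with both forms at equal molarity, keeping conversion linear with time. Compare the blank-corrected ratios of new product to recommended product. Similar ratios, with an inactive kinase-dead mutant, support the entry. If only the new peak vanishes, it depended on the tagged preparation.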